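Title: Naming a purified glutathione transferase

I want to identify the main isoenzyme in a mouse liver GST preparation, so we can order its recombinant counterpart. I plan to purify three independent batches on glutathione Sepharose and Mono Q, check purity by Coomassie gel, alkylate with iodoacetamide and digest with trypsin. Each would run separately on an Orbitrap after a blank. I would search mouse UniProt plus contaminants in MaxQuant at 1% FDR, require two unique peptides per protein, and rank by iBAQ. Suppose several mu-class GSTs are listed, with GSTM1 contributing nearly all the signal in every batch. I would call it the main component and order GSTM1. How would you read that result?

Following the enzyme through purification, I see two places where the mixture can change. Glutathione Sepharose retains some GST classes poorly, and Mono Q separates the retained dimers by charge. The product may therefore differ from whole liver, where pi and alpha enzymes can be plentiful. Your claim concerns the preparation, however, so that selection does not undermine it. Losing activity during handling would not erase the sequence either.

Once trypsin cuts, a peptide shared by several mu subunits carries no record of its parent. MaxQuant normally assigns such peptides to the protein group with the most identified peptides, which could inflate GSTM1's iBAQ at its relatives' expense. Requiring two unique peptides supports each protein's presence but does not correct that allocation.

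Could this make a minor component appear to supply nearly everything? I think that is unlikely. Mouse mu-class sequences differ enough to yield multiple distinguishing tryptic peptides. An abundant GSTM2 or GSTM3 would release its own in quantity, and their signal would stay credited to it. Individual peptides ionise unevenly, but almost all of a rival's distinguishing peptides would have to respond poorly to produce this result. Shared peptides could reverse a close ranking, but hardly one this lopsided.

Carryover is addressed by the blanks, while the gel and database search make a dominant unrelated protein improbable. Digestion also loses information about subunit pairing, so some GSTM1 could have been in heterodimers. With few other subunits available, though, most of it should be paired with itself.

I would read the result as showing that GSTM1 is the main component, with smaller amounts of related subunits whose exact proportions are uncertain. The risk of ordering the wrong isoenzyme seems low, and I am quite confident you can go ahead as planned and order mouse GSTM1.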